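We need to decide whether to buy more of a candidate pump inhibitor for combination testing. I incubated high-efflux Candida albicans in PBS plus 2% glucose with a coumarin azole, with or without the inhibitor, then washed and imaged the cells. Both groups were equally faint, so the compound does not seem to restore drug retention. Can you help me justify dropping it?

Dropping it now could discard a working inhibitor. In PBS, with or without glucose, even susceptible cells can stay unlabeled by this probe, although rhodamine assays work there. Repeat with cells growing in YPAD, adding 1 µM probe to the broth with inhibitor or vehicle. Judge restored retention only if a susceptible control stains, especially as these conditions have had little validation. Start with two hours, and use a time course to stop before any late surge. The azole itself probably permeabilizes membranes eventually, which could masquerade as successful pump inhibition.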